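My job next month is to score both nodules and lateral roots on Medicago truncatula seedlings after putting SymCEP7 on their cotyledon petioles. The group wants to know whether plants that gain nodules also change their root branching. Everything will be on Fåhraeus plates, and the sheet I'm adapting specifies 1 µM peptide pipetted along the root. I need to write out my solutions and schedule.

I need plants that actually gain nodules, and copying that concentration would give me the opposite. On petioles, 1 µM suppresses nodulation, 100 nM does nothing measurable, and 10 pM to 10 nM stimulates it. The sheet's dose belongs with root application, where I'd allow around two days of pretreatment.

So I'll make a 1:100 dilution to 10 nM, apply 10 µl per seedling as I inoculate, and replenish the droplet daily for five days. On day 14 I'll count nodules and lateral roots on the same plants and compare both with water controls.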